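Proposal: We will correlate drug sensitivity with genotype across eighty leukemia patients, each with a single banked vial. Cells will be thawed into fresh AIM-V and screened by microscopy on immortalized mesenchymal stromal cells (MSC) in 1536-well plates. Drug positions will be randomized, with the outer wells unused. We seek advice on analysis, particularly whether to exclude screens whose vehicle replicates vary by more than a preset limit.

Review: Edge effects would be most readers' first concern, but the layout already handles them.

The exclusion rule treats noise as incidental, although every measurement rests on a cell layer that has just received foreign cells in new medium. Such layers can break up, for reasons not yet understood. Filtering afterward cannot restore the lost measurements, and it selects among samples if some kinds are more disruptive than others.

In this project, MSC detachment could affect roughly a quarter of screens, with the stronger cases producing clumps that cannot be segmented. Keeping those screens would admit unreliable potencies that could obscure a genotype association. Dropping them would lose patients who have no second vial, and might skew the cohort, since myeloid samples may be more prone.

The priority is therefore prevention. Leukemia cells added in fresh serum-free medium can lift stroma, whereas MSC-conditioned medium appears to lessen this without evidently shifting drug responses. The size of the benefit is uncertain. For every patient, incubate rinsed, 70% confluent MSC dishes in AIM-V for three days, centrifuge the medium, and suspend the thawed cells in it directly. Add 2 µL to the 4 µL already over the MSC. Validate both media first on plentiful samples. Then base exclusions on holes, clumps and low MSC counts as well as scatter, and report which patients were lost.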